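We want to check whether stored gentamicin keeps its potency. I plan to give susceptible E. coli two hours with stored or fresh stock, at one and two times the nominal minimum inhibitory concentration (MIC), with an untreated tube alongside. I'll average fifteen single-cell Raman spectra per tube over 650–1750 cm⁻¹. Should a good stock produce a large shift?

Your readout lumps together units that need not behave alike. Any such total fades when some contributors stay still, and can vanish when they oppose each other. In fruit fly brains, strongly male-enlarged regions escape notice when measured within traditional compartments, which mix them with tissue that differs little.

Your compartment is the tube, and it holds opposition as well as dilution. Near the MIC, some cells gain nucleic-acid intensity and lose protein intensity, others do the reverse, and the rest look untreated. Even fresh drug may give a feeble mean shift, so you could discard good stock or overlook a real loss.

Subtract that day's untreated mean from each normalised spectrum. Train a radial-kernel support vector machine on untreated cells and cells given inhibitory doses of fresh drug, since a linear model cannot catch both tails. Then classify cells singly and take a majority vote per tube. Extend both stocks into a full doubling series and compare where the votes flip, trusting this only to about one doubling.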